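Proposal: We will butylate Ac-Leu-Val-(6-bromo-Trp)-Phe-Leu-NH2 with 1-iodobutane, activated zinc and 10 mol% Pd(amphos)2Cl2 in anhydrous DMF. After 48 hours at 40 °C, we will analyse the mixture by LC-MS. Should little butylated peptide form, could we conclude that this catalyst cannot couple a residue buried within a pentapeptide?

Review: The test assumes that a very greasy substrate will enter the chosen liquid. Material that stays solid is largely out of a dissolved catalyst's reach, so a sound reaction can look impossible. This peptide may well dissolve badly, and the authors would then blame the catalyst for what is probably a solvent problem.

Hydrophobic bromotryptophan pentapeptides that dissolve poorly in neat DMF tend to stall and lose bromine. The coupling tolerates DMSO, which dissolves them, although it works best as the smaller part of a mixture. Start with anhydrous 3:2 DMF/DMSO, check dissolution at the working concentration, and compare 3:1 if material allows, since these ratios rest on limited evidence. Before judging the catalyst, integrate product, starting bromide and debrominated peptide separately at 220 nm.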